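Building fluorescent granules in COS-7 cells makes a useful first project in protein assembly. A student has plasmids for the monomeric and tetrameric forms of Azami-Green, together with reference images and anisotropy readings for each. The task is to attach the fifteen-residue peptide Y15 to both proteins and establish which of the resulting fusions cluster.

Build each fusion in the order Y15, glycine linker, Azami-Green. Simply appending the peptide leaves it at the extreme C-terminus, where assembly may be poor. If it must follow the protein, place HA after it. This guidance is provisional, so compare both designs with the simple appended form at equivalent expression.

Expect puncta from the tetramer, whose subunit contacts probably cross-link fibrils. The monomer can remain diffuse even when clustered. Judge each fusion by its loss of anisotropy against the corresponding untagged protein, and verify by sedimenting lysates.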